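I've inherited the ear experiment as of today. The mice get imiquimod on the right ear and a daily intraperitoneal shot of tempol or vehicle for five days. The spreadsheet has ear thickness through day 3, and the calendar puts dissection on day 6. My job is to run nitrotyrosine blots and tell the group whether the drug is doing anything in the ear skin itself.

Day 6 puts me a full day past dosing. By then nitrotyrosine will probably have rebounded, however much better the ears look. I need tissue from about half an hour after a shot, while the signal is suppressed.

So I'll measure thickness that morning, inject both groups once more in staggered order, and euthanize each animal at 30 minutes, freezing its ear straight away. Healthy ears will tell me whether disease raised the signal at all. The time course is barely mapped, so if nothing changes I'll pilot other intervals before judging the drug.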